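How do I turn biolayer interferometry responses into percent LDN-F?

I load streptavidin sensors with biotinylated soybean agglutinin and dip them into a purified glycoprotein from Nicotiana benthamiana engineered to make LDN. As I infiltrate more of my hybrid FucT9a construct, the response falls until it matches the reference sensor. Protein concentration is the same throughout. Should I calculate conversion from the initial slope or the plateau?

Either calculation would count antennae that have no GalNAc as LDN-F. Your sensor goes quiet whether GalNAc is masked or missing, and hybrid FucT9a can leave plenty of fucosylated terminal GlcNAc with only modest LDN-F. Schistosome FucTD and FucTE suppress binding too, yet make mostly LDN-F, so similar traces can hide different mixtures.

Blot with anti-LDN-F, including protein made without FucT9a, and treat faint staining as a warning. For numbers, release glycans with PNGase A and label with anthranilic acid. Take negative-mode mass spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both fucosylated products survive, but on a core with xylose and fucose, single LDN-F sits at m/z 1860 and fucosylated GlcNAc at 1657.

Divide each peak by the total glycan intensity after digestion and report the two separately. Confirm that the control digests fully and that the ranking matches your blot. The enzyme differences are known only roughly, from one carrier and host, so quote no percentage until you have your own spectra.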